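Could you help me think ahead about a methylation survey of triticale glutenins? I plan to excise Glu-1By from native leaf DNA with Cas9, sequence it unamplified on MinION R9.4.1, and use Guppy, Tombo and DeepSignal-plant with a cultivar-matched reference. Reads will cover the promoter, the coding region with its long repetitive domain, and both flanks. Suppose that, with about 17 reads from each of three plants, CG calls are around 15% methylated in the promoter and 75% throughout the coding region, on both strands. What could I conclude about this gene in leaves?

You could conclude that, in leaves of this cultivar, Glu-1By has a lightly CG-methylated promoter and a heavily CG-methylated coding region. Unamplified DNA retains its methylation, and roughly 50 reads across three plants are ample for a regional contrast of 15% against 75%, although values at single sites will be rough.

Could the repetitive domain create the high calls? It would have to cause misalignment or contain a recurring motif that the caller misreads. However, your reads are anchored in both flanks against a matched reference, and the caller judges short windows of signal, so the length of the repeat matters little. A motif error would also be confined to the repeats and would probably differ between strands. Your 75% holds on both strands and extends through the non-repetitive ends of the coding region, so I would accept it.

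The pattern is consistent with the CG gene-body methylation common in plants. Glutenins are expressed in endosperm, and your result suggests that their leaf silence, for this gene, does not require heavy promoter CG methylation.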